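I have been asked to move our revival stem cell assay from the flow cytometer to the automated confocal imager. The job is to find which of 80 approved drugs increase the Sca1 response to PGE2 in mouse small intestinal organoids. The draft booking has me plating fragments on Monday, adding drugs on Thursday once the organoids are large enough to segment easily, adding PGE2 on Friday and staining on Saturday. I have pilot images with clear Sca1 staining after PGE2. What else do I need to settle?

I should add the drugs on Tuesday, refresh them with or without PGE2 on Wednesday, and stain on Thursday alongside same-age vehicle wells. YAP, which drives revival, is spontaneously active for only about 72 hours after plating. A drug that merely prolongs that activity could work on Day 1 and look inert on Day 3, whichever instrument reads it. My pilot cannot reassure me, since PGE2 itself works at either age. The evidence comes from just one compound, so I will also image nuclear YAP daily through Day 4 and make sure dosing precedes its fall.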